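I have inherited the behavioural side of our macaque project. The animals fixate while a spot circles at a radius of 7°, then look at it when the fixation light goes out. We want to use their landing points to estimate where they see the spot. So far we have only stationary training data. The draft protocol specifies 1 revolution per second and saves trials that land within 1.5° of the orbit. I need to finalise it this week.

A quick analysis could report that the monkeys see a shrunken orbit when their saccades simply fall short. Our acceptance window would also conceal the worst of that shortfall.

The draft's linear speed is v = 2πRf, about 44°/s. In people, gain (amplitude over radius) is roughly 0.39 + 0.56 exp(−0.010v), so I would expect to lose about a quarter of the radius, although human attention copes with twice this rate.

I'll let acceptable gain decide the speed. For g = 0.85, v_max = −100 ln[(g − 0.39)/0.56] comes to about 20°/s. Dividing by 2πR gives 0.45 revolutions per second, and any wider orbit will need a lower rate.

Those constants rest on limited human evidence and may not suit macaques. I'll pilot stationary spots and speeds on both sides of the ceiling, extinguish the spot at saccade onset, and save the short saccades too. Adding a second radius will let me check whether linear speed really governs gain. Then I'll refit, inspect each animal's gain and settle the limit.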